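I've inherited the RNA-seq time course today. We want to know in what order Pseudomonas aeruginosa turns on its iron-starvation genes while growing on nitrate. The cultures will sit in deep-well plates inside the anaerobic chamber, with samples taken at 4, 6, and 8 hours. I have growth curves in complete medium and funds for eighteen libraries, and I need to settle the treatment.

My instinct is to skip the iron, but on nitrate I'd probably be sequencing stalled cells with PrrF and pvdS almost unchanged. Flat growth curves and low iron content would falsely reassure me.

I'll sequester Fe(II) with calprotectin instead, keeping 5 µM iron and 1 mM calcium throughout. That should preserve growth and boost both transcripts substantially. Other groups' results disagree, so I'll first test 0, 10, and 20 µM at my sampling times, picking the lowest dose that lifts PrrF while colony counts increase. Some hits may reflect zinc, manganese, or nickel withholding.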